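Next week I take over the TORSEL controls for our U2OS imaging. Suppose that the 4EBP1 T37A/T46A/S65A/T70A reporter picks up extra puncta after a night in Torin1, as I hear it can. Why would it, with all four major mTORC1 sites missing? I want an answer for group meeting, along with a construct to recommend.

This mutant is only partly on, and Torin1 pushes it further. One or more of its remaining serines and threonines restrain it, since converting them all to alanine as well gives constant puncta and no drug response. Phosphorylation controlled directly or indirectly by mTORC1 is a likely reason, but unproven. Torin1 might instead change how much eIF4E is available.

Labs' findings conflict, so I'll test both mutants beside wild type, plus and minus Torin1. My recommendation for the always-on control will be the version with no serines or threonines left in 4EBP1.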